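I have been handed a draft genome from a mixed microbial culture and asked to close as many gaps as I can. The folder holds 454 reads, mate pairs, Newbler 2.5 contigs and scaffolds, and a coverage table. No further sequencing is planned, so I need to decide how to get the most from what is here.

These contigs come from reads piled together by similarity, so a repeat's copies become one contig, often ending in sequence from a single locus. If I insist on flawless ends, I will miss its other homes. If I concatenate, I will double the overlaps.

I will therefore BLAST each gap's 1,000-base flanks against everything, taking correctly oriented, gap-entering local matches above about 95% identity despite stray repeat tips. With no established length cutoff, I must examine those tips myself. Then I will trim them, let the unique flank stand, and count shared sequence once.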